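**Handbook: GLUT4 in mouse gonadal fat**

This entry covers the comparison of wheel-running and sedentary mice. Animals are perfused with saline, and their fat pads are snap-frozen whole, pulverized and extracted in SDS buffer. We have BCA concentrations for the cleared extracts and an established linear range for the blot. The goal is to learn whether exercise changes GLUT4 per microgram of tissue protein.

Load by BCA and normalize to total protein in the normal way.

1. Use the measured concentrations as they are. Readings become inflated when adipocytes are released by digestion in bovine serum albumin, which survives washes and can mimic GLUT4 on a blot. Such digests should omit it, but these pads were frozen intact and never met an isolation buffer.
2. Load equal amounts within the linear range, so that signal follows quantity.
3. Divide GLUT4 intensity by the whole-lane stain and compare groups, since the stained protein comes from the tissue itself.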